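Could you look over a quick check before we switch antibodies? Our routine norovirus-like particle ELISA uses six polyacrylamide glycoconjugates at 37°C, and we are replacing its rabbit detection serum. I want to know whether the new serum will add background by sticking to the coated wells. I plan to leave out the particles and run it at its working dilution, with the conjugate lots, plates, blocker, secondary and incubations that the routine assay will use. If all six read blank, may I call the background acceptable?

The usual approach is to test one conjugate at one temperature and trust the blank, and its flaw appears when that blank is taken to mean that a protein cannot recognize the glycan. Canine norovirus-like particles, for instance, can bind a sugar on albumin that they miss on polyacrylamide. In a few experiments they also bind weakly at 4°C to sugars negative at 37°C.

Your question involves no such extrapolation. You want to know whether this serum gives a signal on these lots under these conditions, and you are measuring exactly that. Whether a well stays blank because the serum lacks the relevant antibodies, the sugar is inaccessible or the coating is sparse, it stays blank for the same reason in your routine assay. Binding that needed another carrier or a colder plate would contribute nothing to your readings.

Run the particle-free plate as planned and compare it with your usual background limit. If all six coatings fall below that limit, record the background as acceptable and make the switch.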